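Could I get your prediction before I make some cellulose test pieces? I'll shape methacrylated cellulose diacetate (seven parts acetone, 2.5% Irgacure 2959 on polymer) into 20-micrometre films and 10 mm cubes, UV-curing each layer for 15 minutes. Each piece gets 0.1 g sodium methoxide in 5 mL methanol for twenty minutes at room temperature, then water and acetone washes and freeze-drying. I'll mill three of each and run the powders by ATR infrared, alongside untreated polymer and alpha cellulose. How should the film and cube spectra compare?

Let's start with whether there is enough reagent. We have about 1.9 mmol of methoxide, while a cube holds roughly 0.1 g of polymer carrying about 1 mmol of acetate. Methanolysis is catalytic, so supply is adequate if the methanol is reasonably dry.

The harder question is how far it gets. With a rough diffusion coefficient of 10⁻⁶ to 10⁻⁵ cm² per second in the swollen gel, twenty minutes gives about 0.5 to 1.5 mm of penetration. The film's centre is 0.01 mm from its surface, but the cube's is 5 mm away. Methanol is also a poor solvent for both the diacetate and cellulose, so replacing the acetone may tighten the outer layer. A shell of that depth leaves roughly a third to three quarters of the cube unconverted. The water wash briefly makes hydroxide, but that is consumed and diluted, so it is unlikely to finish the core. An intact face could look like cellulose by ATR, but milling mixes the core back in, so we will see it.

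We should also ask what else affects the carbonyl region. Methoxide can cleave the esters anchoring the crosslinks, although polymerised methacrylates are hindered and react much more slowly than acetates. Even a deacetylated film may therefore keep a weak band near 1720 to 1730 cm⁻¹. Trapped acetone absorbs nearby, so we should dry the powders well and judge acetate from several bands together.

We should expect different spectra. The films should closely resemble alpha cellulose, with a strong hydroxyl band and little acetate, allowing for small differences in crystallinity. The cube powders should fall between the films and untreated polymer, with clear acetate bands near 1740, 1370 and 1230 cm⁻¹. For cellulose throughout, use thinner sections or try many hours with fresh reagent, then cut a cube open and check its centre.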